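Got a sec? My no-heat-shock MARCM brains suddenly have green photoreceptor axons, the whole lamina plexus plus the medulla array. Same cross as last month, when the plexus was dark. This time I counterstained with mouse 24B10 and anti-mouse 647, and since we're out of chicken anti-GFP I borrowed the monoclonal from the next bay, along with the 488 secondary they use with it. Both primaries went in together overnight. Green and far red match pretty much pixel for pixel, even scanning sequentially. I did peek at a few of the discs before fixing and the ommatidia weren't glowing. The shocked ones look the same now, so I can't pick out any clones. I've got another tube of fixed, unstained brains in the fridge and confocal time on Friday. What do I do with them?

Stain them with 24B10, but leave out the borrowed anti-GFP and its secondary. That monoclonal is almost certainly mouse too, so both secondaries bound both primaries, turning every photoreceptor axon green. Check the host on the tube. If it's rat, the anti-rat secondary is probably recognizing 24B10, and you need secondaries cross-adsorbed against each other's species.

For the green channel:

- My first choice is rabbit anti-GFP, typically 1:500 to 1:1000, with cross-adsorbed anti-rabbit 488.
- A dye-conjugated GFP nanobody also works and needs no secondary.
- If you can't borrow either, image native GFP, which often survives formaldehyde fixation and dark storage, though thin axons may be faint.

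Start by Wednesday. Block for an hour in PBS with 0.3% Triton and 5% serum, then incubate overnight at 4°C with 24B10 at about 1:50 and the rabbit antibody. On Thursday, wash three times for 20 minutes, add anti-rabbit 488 and anti-mouse 647 at 1:500 for two to three hours at room temperature, then wash and mount.

Mount a couple of brains unstained to check native GFP, and keep a few in reserve. Include unshocked brains if you have them, since their plexus should be far red only. If your driver is GMR-Gal4, Bolwig's nerve can express GFP despite Gal80, so one green cord through the optic stalk doesn't mean the staining failed again. If time runs short, the borrowed antibody pair without 24B10 will still show your clones.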